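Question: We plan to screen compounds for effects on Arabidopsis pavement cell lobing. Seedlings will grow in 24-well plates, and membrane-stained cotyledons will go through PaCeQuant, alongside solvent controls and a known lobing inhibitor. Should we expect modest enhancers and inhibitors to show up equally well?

Best answer: You will measure only successfully detected objects. When a treatment changes the chance of being counted, its effect can disappear. Migration assays suffer this when cells cross a membrane, then fall off before it is stained.

Your uncounted cells are probably the large, highly lobed ones, which PaCeQuant appears to segment less efficiently. Inhibitors should stand out, but enhancers may resemble solvent controls. Your known inhibitor demonstrates sensitivity in one direction only.

Before calling a compound inactive, code its images and the controls, and outline in ImageJ every complete, in-focus cell touching a diagonal. Use at least 60 cells from seven or more plants per condition, in two or three replicates. Accept "no effect" only if plant-level confidence intervals for circularity and solidity exclude a meaningful change.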